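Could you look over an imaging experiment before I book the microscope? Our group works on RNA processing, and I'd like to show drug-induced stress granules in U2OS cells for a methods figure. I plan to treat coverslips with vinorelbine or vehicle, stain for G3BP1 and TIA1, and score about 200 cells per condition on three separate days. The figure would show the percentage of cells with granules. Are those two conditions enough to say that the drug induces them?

Yes, they are. Extra conditions matter when you ask whether disturbing splicing, transcription or export changes granule assembly. Isoginkgetin, for instance, blocks granules in a way that unstressed cells cannot reveal, and madrasin produces lookalike puncta that need further tests. Your drug, however, is vinorelbine, an established inducer of canonical stress granules, and you only want to show induction. A second stressor would add nothing to that claim. Image both conditions with identical settings, score them blind, and plot the percentage of positive cells from each day as planned.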